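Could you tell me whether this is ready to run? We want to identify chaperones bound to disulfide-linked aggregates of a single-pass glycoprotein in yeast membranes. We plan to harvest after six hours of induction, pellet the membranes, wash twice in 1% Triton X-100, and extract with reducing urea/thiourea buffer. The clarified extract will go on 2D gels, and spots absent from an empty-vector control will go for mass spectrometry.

One step takes the membrane away from an aggregate that is anchored in it, before anything is present to pull the chains apart. Clumps uncovered in this way can merge into larger, tougher ones, probably because segments once buried in lipid adhere to each other. Partners covalently linked to them can go along too.

In your plan that step is the Triton wash. Afterwards, much of the glycoprotein may resist the extraction buffer and sediment during clarification, taking linked partners with it. Your gel could still show the chaperones that urea releases, but you would miss partners disulfide-linked into the aggregate core.

Take the Triton out before you start. Lyse without detergent, and either skip washing or rinse with 1 mL of the same buffer per gram of cells. Avoid high salt as well, since it can strip large chaperones. Resuspend the membranes directly in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mix for an hour at room temperature, and spin at 16,000 × g for 45 minutes at 20°C. Before cutting any spots, immunoblot equal proportions of both fractions to confirm that the glycoprotein reached the supernatant.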